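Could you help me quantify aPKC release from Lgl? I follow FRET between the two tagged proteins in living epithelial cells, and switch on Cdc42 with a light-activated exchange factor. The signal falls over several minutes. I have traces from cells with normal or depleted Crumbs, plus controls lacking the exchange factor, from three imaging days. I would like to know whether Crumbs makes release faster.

Compare the initial slopes of your existing traces directly, after correcting for bleaching with your controls and normalizing to the prestimulation signal. Summarize by imaging day, and describe the result as net release, since rebinding can occur.

Release assays need ADP preloading when the complex has been isolated on washed beads, where it behaves as nucleotide-free and ATP bypasses the apparently regulated departure of ADP. Your complexes remain inside living cells with their own nucleotides. Nothing has been washed away, so there is no starting state to restore.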